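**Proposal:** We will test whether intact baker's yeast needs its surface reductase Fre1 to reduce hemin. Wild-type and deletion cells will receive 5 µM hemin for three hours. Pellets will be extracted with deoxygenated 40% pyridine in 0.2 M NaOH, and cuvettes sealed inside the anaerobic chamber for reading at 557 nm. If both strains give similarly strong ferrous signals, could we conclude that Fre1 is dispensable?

**Review:** Most readers will worry about reoxidation by air, but your deoxygenated reagent and sealed cuvettes address that.

My concern is that the cells meet a powerful treatment before the measurement is complete. When a procedure damages both arms of a comparison, both report the damaged state, and a real difference can vanish. In mouse cortex, silencing inhibitory neurons with excessive light can disturb activity permanently. Light-on and light-off trials are then both compromised, possibly concealing what the neurons do.

Your shared insult is 40% pyridine. Applied to yeast, it makes the ferrous signal increase with time, probably because breached membranes let internal reductants reach the hemin. That would require no surface enzyme. An inactive mutant could thus appear competent, and you might dismiss Fre1 wrongly. There is no established correction to subtract.

Please lower the concentration that touches the cells, since 10–20% gives fairly steady signals despite the NaOH. Resuspend pellets in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and centrifuge at once. Only then combine 500 µL of supernatant with 125 µL PBS and 375 µL of your 40% reagent, giving 20%. Confirm that four scans within 15 minutes agree, and compare the strains by their slopes of percent reduced over several hours.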